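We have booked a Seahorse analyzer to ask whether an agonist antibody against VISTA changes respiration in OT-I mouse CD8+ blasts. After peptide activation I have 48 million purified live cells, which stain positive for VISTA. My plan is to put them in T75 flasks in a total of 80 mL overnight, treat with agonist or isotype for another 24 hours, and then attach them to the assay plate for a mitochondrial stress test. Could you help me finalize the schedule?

The flask step matters most. It puts your cells at 0.6 × 10⁶/mL, and mouse CD8+ blasts reseeded below about 3 × 10⁶/mL lose surface VISTA within a day. You could obtain identical oxygen traces simply because the agonist had nothing to bind. Dense cultures hold the protein for at least 72 hours, which covers your schedule.

1. Check the density requirement on a spare preparation, as it derives from just one laboratory. Seed 0.5, 1, 2, 3 and 5 × 10⁶/mL, with VISTA and isotype staining at 0, 24 and 48 hours. Take the lowest density that preserves signal and viability.
2. Calculate the volume from the live count. At 3 × 10⁶/mL, your 48 million cells allow no more than 16 mL.
3. Dispense 200 µL per well into flat-bottom 96-well culture plates. If you need larger wells, also aim for about 2 × 10⁶ cells/cm², because nobody knows whether contact or a soluble factor is responsible.
4. Inspect medium color and viability daily. Replace part of the medium without increasing its volume, treating all wells alike, since nutrient depletion would itself alter respiration.
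5. Deliver agonist or isotype from concentrated stocks so that both arms remain equally crowded. Reserve untreated wells for staining, because bound agonist may conceal VISTA.
6. Have the cartridge, assay medium and coated plate ready before harvesting. The instrument needs an even monolayer, so dilute only when loading. Allow the required equilibration and keep the run short, as loss can begin within hours.
7. Stain the untreated cells at dosing, at loading and after an equivalent period under assay conditions.
8. Normalize oxygen consumption to cell number, and compare basal and maximal respiration across independent mice.

If VISTA was missing during treatment, overlapping traces cannot tell you whether the agonist affects metabolism.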